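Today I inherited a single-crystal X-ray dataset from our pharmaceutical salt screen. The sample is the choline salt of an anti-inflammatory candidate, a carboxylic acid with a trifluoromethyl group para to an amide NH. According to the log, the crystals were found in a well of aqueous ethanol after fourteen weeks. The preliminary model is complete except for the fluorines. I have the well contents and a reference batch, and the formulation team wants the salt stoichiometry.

I should identify the terminal group before assigning any stoichiometry. This basic salt sat wet for months, and a CF₃ opposite NH could have become a second carboxyl group. If I simply fitted disordered fluorines, I might hand over a convincing salt structure of a degradation product.

First I'll request exact masses by negative electrospray on the well liquid, some washed crystals and the reference. The warning sign is parent minus 23.998 Da. If there is enough material, I'll also see whether the fluorine NMR signal near −60 ppm survives.

Meanwhile, I'll leave the three sites empty and read the residual density. A threefold pattern or continuous band would justify my usual restrained rotor. Just two maxima, spanning about 123° at a trigonal planar carbon, would mean refining oxygens freely. In that event I must find the protons and count choline again, since hydrolysis releases acid.

I know of little precedent, and promotion by carboxylate is unproven. If conversion is confirmed, though, I'll report a different compound, recheck our stored solutions and regrow quickly from dry solvent.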